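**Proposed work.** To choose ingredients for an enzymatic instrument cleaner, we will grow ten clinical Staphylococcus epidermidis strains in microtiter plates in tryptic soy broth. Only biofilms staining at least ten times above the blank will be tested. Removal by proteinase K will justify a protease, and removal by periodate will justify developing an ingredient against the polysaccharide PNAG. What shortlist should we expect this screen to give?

**Colleague's comments.** Thin biofilms are the familiar objection to percentage removal, but your staining threshold disposes of that.

My concern is that one kind of chemistry is standing in for another. You want to predict what cutting a polymer would achieve, using an agent that chiefly modifies it. Wherever the modified material can still bind things together, such a proxy understates the benefit of cutting.

Your protein arm uses a true cutter, while your PNAG arm uses an oxidant that opens sugar rings. This difference is probably why some biofilms that need PNAG come through periodate intact. The shortlist could therefore lean towards protease alone, and you would drop an ingredient that might have worked. I can't predict by how much, since no general error rate is known and some laboratories find periodate effective on all their strains.

A poor periodate response is no ground for dismissing PNAG as a target, even if the protease performs well and periodate clears a reference strain. Screen all ten strains directly with the PNAG hydrolase dispersin B, at 20 µg/ml for 30 minutes at 30°C. Calculate removal as 100 × (1 − treated/control) from blank-corrected crystal violet readings, using matched buffer wells. Retain periodate in the first run to learn whether the two disagree in your hands. Let dispersin B decide the PNAG question, and where both enzymes remove a biofilm, keep both targets on the shortlist.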